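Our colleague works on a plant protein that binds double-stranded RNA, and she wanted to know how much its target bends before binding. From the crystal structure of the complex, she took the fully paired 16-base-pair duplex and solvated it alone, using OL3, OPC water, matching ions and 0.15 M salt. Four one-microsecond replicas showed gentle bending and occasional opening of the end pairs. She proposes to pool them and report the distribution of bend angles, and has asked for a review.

The box contains only a plain RNA duplex, with no protein and no tertiary fold. That settles whether the water model calls for extra work.

Solvent choice becomes a concern when there is a vulnerable structure to lose. Polarizable O3P with ff19SB/OL3 can disorganize a bound protein, starting at its loops, termini and metal sites. Over microseconds, OPC can disrupt a protein-RNA interface or an intricate RNA fold. Although her coordinates came from a complex, none of those features is in the simulation, and simple RNAs are little affected by OPC. Brief fraying at the ends is ordinary duplex behavior, so there is no reason to repeat the work in another water model.

She should go ahead as proposed. She can discard equilibration, omit the two outermost pairs at each end when defining the helical axis, and confirm that the replicas give similar bend distributions. She can then pool them, estimate uncertainty from the variation between replicas, and report the result as the simulated flexibility of the unbound target.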